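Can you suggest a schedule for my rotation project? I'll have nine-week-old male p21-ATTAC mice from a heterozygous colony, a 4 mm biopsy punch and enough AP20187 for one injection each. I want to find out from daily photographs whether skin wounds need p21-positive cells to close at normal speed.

Inject 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before punching, then measure closure on days 1–3. Waiting until day 3 gives no significant effect through day 6.

Early dosing slows closure in homozygotes but not significantly in heterozygotes, so photographs alone could mislead you. Outcomes vary by lab, so check your mice by staining a separate, full-sized cohort for p21 at 24 hours after injection.

Keep your heterozygotes if dermal counts clearly fall. Otherwise, try homozygotes on the same schedule, and switch if they deplete clearly more.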